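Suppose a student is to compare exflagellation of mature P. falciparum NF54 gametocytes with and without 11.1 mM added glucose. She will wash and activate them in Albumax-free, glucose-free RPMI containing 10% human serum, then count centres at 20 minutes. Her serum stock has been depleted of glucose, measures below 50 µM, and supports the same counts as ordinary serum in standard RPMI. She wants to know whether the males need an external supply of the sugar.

**1. When does serum interfere with this comparison?**

It interferes when it brings enough glucose to feed the supposedly deprived cells. Ordinary human serum holds about 5 mM, so a 10% supplement contributes roughly 500 µM. Exflagellation is already maximal near 300 µM, and both arms respond fully. Leaving serum out makes NF54 unreliable in Albumax-free medium even with glucose, which is why ordinary serum is lowered to 0.1% for such work.

**2. How much glucose will her serum contribute?**

Her stock contains less than 50 µM, and she dilutes it tenfold, leaving under 5 µM. That is less than a twentieth of the roughly 100 µM needed for a half-maximal response, and too little to support exflagellation.

**3. Should she alter the design?

No. Her unsupplemented arm really is deprived, and her serum supports normal counts when glucose is available, so using less would gain her nothing. She should keep this stock at 10% in the washes and activation medium and read a difference between the arms as an effect of glucose.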